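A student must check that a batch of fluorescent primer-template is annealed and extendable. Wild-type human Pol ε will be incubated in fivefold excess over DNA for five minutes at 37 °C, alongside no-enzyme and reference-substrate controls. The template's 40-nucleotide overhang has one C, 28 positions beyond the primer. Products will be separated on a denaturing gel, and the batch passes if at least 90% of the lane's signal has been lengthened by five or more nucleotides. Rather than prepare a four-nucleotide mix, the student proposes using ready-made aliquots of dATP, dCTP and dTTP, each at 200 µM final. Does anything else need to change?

Without dGTP, the polymerase can copy normally until it meets a template C. The only one is at position 28, so there are 27 positions available with the three nucleotides supplied. The pass mark is five, which leaves the expected stall 22 nucleotides beyond anything the test requires.

Could proofreading erase that margin? Wild-type Pol ε has an active 3′ exonuclease, and with excess enzyme for five minutes, stalled ends will be revisited repeatedly. But every nucleotide removed behind the stall can be replaced from dATP, dCTP or dTTP. At 200 µM each, resynthesis is strongly favoured, so the enzyme should idle near position 27 rather than retreat to the primer. At ordinary fluorescent substrate concentrations, that turnover should not come close to exhausting the nucleotides in five minutes.

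Does it matter if the products are untidy? Idling may give several neighbouring bands, and occasional misincorporation opposite the C may give longer ones. All of them count as lengthened by at least five. The score does not depend on full-length product, and a shift of about 27 nucleotides is easily resolved from the starting primer on a denaturing gel.

Might the omission let a bad batch pass? An unannealed primer still lacks a template, and leaving out dGTP does nothing to make a defective end more extendable. The exonuclease could trim free primer or repair a mismatched terminus, but it could do that with all four nucleotides too. The last 13 template positions go untested, yet copying them was never part of the acceptance criterion.

The existing controls cover the remaining interpretation. The no-enzyme lane shows the starting position and any prior degradation, while the reference substrate shows whether the enzyme and aliquots are working.

Nothing else needs to change. The student can run the assay with the three ready-made nucleotides and score it as planned.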